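How much signal would you expect from an "uncoupled" receptor? Overexpress an adrenaline receptor bearing one such mutation, and you can get over half the normal calcium response. Delivery to the surface is poor, but the cell probably amplifies the output of the few receptors that arrive.

The general point is that losing most of a component can leave much of its effect. Now let's try a plant.

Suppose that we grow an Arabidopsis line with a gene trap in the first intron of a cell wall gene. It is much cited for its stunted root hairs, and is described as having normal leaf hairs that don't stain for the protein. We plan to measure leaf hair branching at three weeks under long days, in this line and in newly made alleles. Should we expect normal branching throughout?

That prediction rests on one disruption that leaves the working parts in place, and a trickle of product can sustain a process with modest needs. The insertion is our uncoupling mutation, transcripts spliced around it would be our surface receptors, and branching is our calcium signal. We might declare the gene root-specific simply because roots need more of it.

So expect normal branching in the old line, but be prepared for defects in stronger alleles. In mice, the much-used Sema6a trap badly affects one retinal cell type while apparently retaining enough function to spare another that also requires the gene. Whether our plant does likewise needs testing. Make a heritable deletion of the coding region, confirm protein loss on a validated western blot, and grow it beside trap and wild type in the same background. Then revisit that negative staining with a tagged allele, imaging entire leaf hairs from their earliest stages.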